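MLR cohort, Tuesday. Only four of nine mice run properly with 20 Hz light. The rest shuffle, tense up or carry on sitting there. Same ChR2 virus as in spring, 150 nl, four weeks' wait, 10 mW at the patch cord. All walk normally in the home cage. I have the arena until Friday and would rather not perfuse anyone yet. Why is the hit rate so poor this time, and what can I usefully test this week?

My best bet is that injections or fibers sit slightly differently from spring. Cuneiform glutamatergic stimulation tends to produce running, whereas nearby pedunculopontine stimulation can produce tensing or stopping. Poor light delivery comes next, then weaker expression from an aged or refrozen aliquot.

- Today, measure patch cord output, clean the ferrules and replace worn sleeves. Retest a good runner as your positive control, and compare failures against surgery dates, aliquots and genotypes, if relevant.
- On Wednesday, try 2, 5, 10 and 20 mW at 20 Hz, using 10 ms pulses for 2 to 5 s, a minute apart. Running only at higher power suggests weak expression, a lossy implant or a distant fiber. Running only at lower power suggests you were recruiting neighbors.
- On Thursday, try 10, 20, 40 and 50 Hz at each mouse's best power, since 20 Hz can be marginal. Start trials with the mouse awake and still.
- On Friday, repeat the best settings for about ten trials, and also stimulate during spontaneous walking. Consistent slowing or stopping favors the wrong population.

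The sitters are your best prospects for rescue with more light or higher frequency. Retest remaining nonresponders at six weeks, when any open box will do. Mice that tense at every setting are probably off target, so examine their histology first when you're ready.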